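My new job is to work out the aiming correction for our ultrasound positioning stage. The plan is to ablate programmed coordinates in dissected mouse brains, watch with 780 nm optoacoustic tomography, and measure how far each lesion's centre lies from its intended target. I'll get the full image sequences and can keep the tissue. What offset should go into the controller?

Everything depends on finding the true centres. If I choose the voxel that gains most, I may land beside the core and invent an aiming error, because the core's signal rises and then falls during sonication. I'll locate that reversal, average shells around it, and use their interrupted heating curves to outline the lesion. The outline will be crude and often undersized.

Other groups' results are mixed, so I need histology first, with one gently heated control. If reversals coincide with damage, I'll calculate offsets from those centres. Otherwise, I'll measure them on sections.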